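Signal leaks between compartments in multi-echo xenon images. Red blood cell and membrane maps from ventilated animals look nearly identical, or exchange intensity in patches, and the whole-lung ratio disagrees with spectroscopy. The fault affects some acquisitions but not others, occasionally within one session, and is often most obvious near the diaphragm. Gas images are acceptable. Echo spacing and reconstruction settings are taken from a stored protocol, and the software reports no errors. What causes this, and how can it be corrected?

The likeliest cause is off-resonance: frequency errors and poor field uniformity near the diaphragm make the reconstruction misassign the peaks. Check in this order:

1. Reconstruct a bad scan using its measured center frequency and an unwrapped field map from the gas echoes. If that helps, shim at imaging inflation and recenter before each dose.
2. Replace stored peak positions and decay rates, which may be human values, with your animals' measurements at each inspired oxygen level. In pigs, more oxygen appears to narrow the peak separation even at full saturation, so check whether bad scans followed oxygen changes. For three echoes, start with spacing near one third of the inverse RBC-to-membrane separation in hertz, checking that gas remains separable. Poor spacing magnifies small errors and requires reacquisition.
3. If diaphragm ghosting remains, gate or use a consistent breath-hold.

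Validate against spectroscopy at matched TR, flip angle and inspired oxygen. If separation still fails, report total dissolved maps and the spectroscopic ratio.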